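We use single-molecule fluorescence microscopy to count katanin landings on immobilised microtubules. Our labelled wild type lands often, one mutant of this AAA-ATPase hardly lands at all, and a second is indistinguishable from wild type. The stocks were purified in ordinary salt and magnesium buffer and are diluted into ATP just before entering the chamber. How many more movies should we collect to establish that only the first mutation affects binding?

Make paired stocks of all three proteins first. Separate the cells before lysis, keeping 1 mM ADP throughout one purification and leaving nucleotide out of the other. Extra movies only resample your current stocks, whose purification may have created one phenotype or concealed another. Last-minute ATP need not erase that history.

Image with ATP and ADP levels matched, judging mutants against correspondingly prepared wild type. Specific landings from either stock demonstrate binding ability, but publish both outcomes. The effect is established for just one ATPase, so these pairs will test whether katanin shares it.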